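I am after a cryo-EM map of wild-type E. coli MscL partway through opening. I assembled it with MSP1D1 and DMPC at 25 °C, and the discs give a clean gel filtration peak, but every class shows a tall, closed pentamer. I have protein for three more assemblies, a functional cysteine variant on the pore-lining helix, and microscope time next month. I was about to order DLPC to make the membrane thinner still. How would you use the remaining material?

I would try DSPC before anything shorter. Bulk thickness can predict the wrong state inside a scaffold. Long, saturated DSPC, assembled far below its 55 °C transition, can flatten MscL where DMPC leaves it shut. Sparse lipids stretched over a fixed area may be responsible, but that is unproven, so screen before imaging.

1. Dissolve DSPC in buffer with 20 mM cholate and 0.05% DDM. Combine His-tagged channel, untagged MSP1D1 and lipid near a 1:1:80 molar ratio.
2. Leave the mixture for 40 minutes at room temperature, without warming it. Add adsorbent beads overnight at 4 °C, then purify on nickel resin.
3. Spend two assemblies on your spin-labeled variant, one in DSPC and one in DOPC, and measure DEER distances. Look for DSPC to depart further from the simulated closed distribution than DOPC does.
4. If it does, put wild type into DSPC for grids. Collect generously and classify without symmetry first.

Expect flattened particles and a map that places only helices. Call the state expanded, since its pore will probably be well short of fully open.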